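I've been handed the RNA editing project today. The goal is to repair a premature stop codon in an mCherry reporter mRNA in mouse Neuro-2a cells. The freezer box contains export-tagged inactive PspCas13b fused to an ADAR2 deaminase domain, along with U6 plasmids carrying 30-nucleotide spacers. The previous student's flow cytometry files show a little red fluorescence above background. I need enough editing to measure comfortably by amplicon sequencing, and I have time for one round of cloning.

I should spend that cloning round putting the guides in a U1 cassette. My editor is cytoplasmic, but U6 guides largely stay in the nucleus, so screening more spacers would leave the shortage untouched. U1 transcripts get capped and exported, and the editor can stay as it is.

I'll order the human U1 promoter, about 400 bp, with adenosine at +1. Guanosine works less well, and a pyrimidine would scatter the start site. My existing spacer and then the direct repeat will replace the entire snRNA body. I must leave out stem-loop 4 and the Sm site, which drives re-import. After the guide I'll retain about ten native downstream nucleotides and the 3′ box for end processing, with no other terminator.

I might hope for around threefold more editing, but the evidence is from human lines, so I need to check it in mouse cells. I'll sequence U1 and U6 samples with identical spacers, each beside its own non-targeting control. If I try guide FISH, I'll co-express the editor, because unbound U1 guides seem unstable.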